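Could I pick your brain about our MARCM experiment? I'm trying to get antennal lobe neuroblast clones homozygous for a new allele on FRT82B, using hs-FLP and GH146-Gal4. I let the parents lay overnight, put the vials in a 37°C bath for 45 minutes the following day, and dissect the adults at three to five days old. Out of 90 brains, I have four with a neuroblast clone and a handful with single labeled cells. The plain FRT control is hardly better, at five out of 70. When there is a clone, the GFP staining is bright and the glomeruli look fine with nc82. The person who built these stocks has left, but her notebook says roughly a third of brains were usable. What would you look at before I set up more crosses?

I'd look first at the age of the animals at heat shock. The day after an overnight lay, most are still embryos, whereas the usual time for projection neuron neuroblast clones is just after larval hatching. The equally poor control argues against your allele, and the bright clones suggest the labeling works.

Collect eggs for two to four hours at 25°C, then shock at about 26 to 30 hours after laying, or pick newly hatched larvae. Check whether the notebook's times mean after laying or after hatching.

The next suspect is heat delivery, since food warms slowly. Give a full hour at 37°C, with the water well above the food and the plug pushed down below the waterline, and put a thermometer in a dummy vial. A second shock after an hour's recovery can raise the yield.

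Also confirm that every fly you dissect can make clones. If hs-FLP is on the X and comes from the father, only daughters inherit it, and unnoticed balancers will dilute your yield too.

Pilot this with your existing control cross, comparing the old timing with newly hatched larvae at about 25 brains each. If both stay poor, test hs-FLP against a flip-out reporter, then replace it or rebuild the tester stock as needed.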